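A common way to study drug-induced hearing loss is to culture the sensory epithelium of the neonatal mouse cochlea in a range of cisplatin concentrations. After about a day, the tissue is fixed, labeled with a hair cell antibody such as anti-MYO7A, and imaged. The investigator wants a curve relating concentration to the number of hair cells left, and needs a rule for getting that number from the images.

A cell appears in an antibody channel only if it is both present and carrying enough antigen. It follows that:

Apparent loss = cells truly lost + cells present but too faint to detect.

The last term is negligible in controls. After a day in 500 μM cisplatin, it can include nearly every hair cell, probably because the drug suppresses production of proteins, MYO7A among them. An almost complete epithelium then reads as empty. No fixed correction works, because fading varies with dose, and at moderate doses it also precedes real death.

The counting rule must therefore be independent of MYO7A. Label actin with phalloidin, stain the nuclei, and collect confocal stacks. Accept each bundle or cuticular plate above an intact nucleus. Record gaps as missing and cells with fragmented nuclei as dying. Plot accepted cells per 100 μm in matched regions.

This reasoning also supplies a check. After 24 hours without drug, MYO7A counts should rise to meet a steady structural count. Support for the rule is limited to neonatal basal turns and brief follow-up, so it says nothing certain about function or lasting survival.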